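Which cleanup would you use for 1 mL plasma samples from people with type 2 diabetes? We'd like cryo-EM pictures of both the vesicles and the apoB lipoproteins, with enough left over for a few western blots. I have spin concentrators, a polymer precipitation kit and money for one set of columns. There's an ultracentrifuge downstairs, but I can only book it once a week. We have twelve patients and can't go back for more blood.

I'd spend the money on size exclusion columns for vesicles and VLDL, and use the ultracentrifuge for LDL. Choose a qEVoriginal 35 nm or a 10 mL Sepharose CL-4B column. These gently remove most soluble protein, but expect them to deplete LDL too. Concentrators alone can show VLDL, but retain enough protein to obscure LDL in cryo-EM.

Practice on spare plasma first, right through to grids, then process each patient the same way.

- Spin the plasma at 2,500 g for 15 minutes, twice, to remove platelets and debris. Keep any creamy layer mixed into the supernatant, as it contains lipoproteins you want.
- Load 0.5 mL, reserve 0.3 mL for LDL and keep the rest at −80 °C as insurance, including a small aliquot for input blots. If it is already frozen, thaw it only when you're ready to run.
- Elute with filtered PBS and collect 0.5 mL fractions through the protein peak. Use A280 and apoB and CD9 blots on the practice run to choose an early pool of vesicles and VLDL. Later fractions may hold LDL, but rely on them only if practice grids show it clearly, since protein rises there and VLDL also carries apoB.
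- Concentrate the early pool to about 50 µL on a 100 kDa filter, without letting it run dry.
- Isolate LDL from the reserved plasma by KBr flotation at 1.019 to 1.063 g/mL, batching patients around your weekly booking. Keep fresh portions at 4 °C, as freezing can damage LDL. Dialyze into PBS and aim for roughly 1 mg/mL protein.
- Freeze grids within a day, using 3 µL each, and save the remainder for blots of CD9 or CD81, syntenin, apoB and albumin. ApoB needs a low percentage gel, such as 3 to 8%.

Expect lipoproteins to greatly outnumber vesicles, especially with high triglycerides. Vesicles show a bilayer, whereas lipoproteins look filled. If vesicles are scarce, apply sample two or three times on lacey carbon. Clean the columns between patients as the manufacturer directs, and check their reuse limit.

If you need vesicles separated from VLDL, an iodixanol gradient on the early pool works, at a cost in yield. Skip the precipitation kit, because it aggregates particles and leaves polymer that spoils cryo-EM contrast.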